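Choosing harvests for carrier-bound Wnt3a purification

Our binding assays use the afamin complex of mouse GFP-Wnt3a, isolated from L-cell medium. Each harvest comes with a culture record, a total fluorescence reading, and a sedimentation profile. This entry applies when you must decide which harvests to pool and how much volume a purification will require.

Pool harvests made with unheated or afamin-supplemented serum.

1. Check each record for serum treatment at 56 °C, because this reduces complex formation and leaves mainly high-molecular-weight Wnt3a.
2. Calculate volume from background-corrected fluorescence multiplied by the 7 S area fraction. Total fluorescence overpromises, since large assemblies make up roughly half even with undamaged afamin.
3. Remake poor harvests with unheated serum and recheck the profile, because the loss must be measured for each lot.
4. Save rejected medium for signaling assays, as the assemblies appear active and can be dissociated by Wnt-binding proteins.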